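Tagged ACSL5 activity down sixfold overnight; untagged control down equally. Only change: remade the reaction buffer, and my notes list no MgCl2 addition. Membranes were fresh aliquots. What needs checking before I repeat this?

The missing MgCl2 is my best bet. ACSL5 needs Mg-ATP, and an equal drop in both constructs points to something they share. A little magnesium carried in with the membranes or ATP stock could explain the residual activity.

1. I'll first assay one membrane aliquot in the new buffer with and without added MgCl2, alongside the old buffer if any remains. I'll use the recipe concentration, typically 5 to 10 mM, keeping it above ATP plus any EDTA. Full recovery settles it.
2. If recovery is partial or absent, I'll check the pH at assay temperature, then the EDTA, Triton X-100 and DTT amounts against the recipe. Too much EDTA removes magnesium, and excess detergent lowers fatty acid availability.
3. If the buffer contains ATP or CoA, I'll replace each from a fresh stock, making sure the ATP is neutralized.
4. If the old buffer or a complete remake also fails, I'll try fresh fatty acid substrate and another membrane prep, and check detection with a standard.

Each condition needs a no-CoA blank. Solid MgCl2 absorbs water, so a commercial 1 M solution is the safer source. Once activity returns, I'll repeat both constructs together, mark the low run as invalid and add a tick box for each component to the buffer recipe.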